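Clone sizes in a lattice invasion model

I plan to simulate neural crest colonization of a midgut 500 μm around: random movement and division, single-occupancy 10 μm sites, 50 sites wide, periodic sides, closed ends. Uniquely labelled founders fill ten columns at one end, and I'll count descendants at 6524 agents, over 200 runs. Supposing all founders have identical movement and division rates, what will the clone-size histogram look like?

Single occupancy means that an agent can divide only into an empty site. Of your 500 packed founders, only those near the leading edge have lasting access to space, and descendants that happen to get ahead keep that advantage.

Could the narrow, wrapped lattice be what makes a few clones win? Width does limit how many lineages share the front, and a long enough run would leave only one there. But exclusion is local: a wider lattice invaded to the same depth would have proportionally more winners and more trapped founders. Periodic sides simply remove walls, and 50 sites matches your gut's circumference, so neither creates the inequality.

The histogram will be strongly right-skewed. The mean is fixed at 6524/500, or about 13, but most founders will remain single agents or tiny clones. A thin tail of a few clones per run will reach roughly hundreds, sometimes over a thousand, and account for much of the population. That shape will recur across your 200 runs, with different front-row or nearby founders winning by chance.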